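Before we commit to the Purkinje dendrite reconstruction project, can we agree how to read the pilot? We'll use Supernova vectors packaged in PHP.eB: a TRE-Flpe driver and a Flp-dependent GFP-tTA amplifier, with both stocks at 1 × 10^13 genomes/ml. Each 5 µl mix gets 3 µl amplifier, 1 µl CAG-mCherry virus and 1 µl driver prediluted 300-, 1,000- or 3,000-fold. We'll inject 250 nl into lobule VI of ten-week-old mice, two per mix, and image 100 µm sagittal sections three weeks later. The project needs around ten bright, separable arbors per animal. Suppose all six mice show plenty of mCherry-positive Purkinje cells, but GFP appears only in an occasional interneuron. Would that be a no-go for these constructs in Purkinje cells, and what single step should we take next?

Plentiful mCherry would show that the injection hit its target and that PHP.eB transduces Purkinje cells in these mice. The amplifier shares that capsid and is supplied at high dose, so it probably enters them too. GFP in interneurons would suggest that the switch can work, although a rare cell could also reflect driver-independent recombination. Three weeks is normally adequate for expression, and sagittal sections would not conceal a bright Purkinje arbor.

To turn green, however, a Purkinje cell must also receive a driver genome and make enough Flpe from the uninduced TRE to recombine an amplifier. Only then can tTA feedback begin. Each injection contains 1.5 × 10^9 amplifier genomes but only about 1.7 × 10^6, 5 × 10^5 or 1.7 × 10^5 driver genomes, most of which will never become active nuclear templates. A cell receiving any driver may therefore hold only a copy or two, with weak basal transcription feeding a relatively inefficient recombinase. The mCherry virus faces neither that dilution nor that threshold, so it says little about whether the loop could start.

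Could the interneurons nevertheless show that the dose was sufficient and Purkinje cells are refractory? They considerably outnumber Purkinje cells, and basal TRE activity can differ between cell types. Occasional green interneurons with no green Purkinje cells are thus compatible with all three dilutions lying below the useful range. Loss of labelled cells through tTA toxicity is possible, but nothing described points to it. Replacing the promoter or recombinase would be premature with a 300-fold increase in driver still available, and constitutive Flp would test the amplifier without establishing whether this pair can label sparsely.

That outcome would not be a no-go. Too little driver is the leading explanation, held with moderate confidence, while inadequate TRE leak in Purkinje cells remains a risk. The next step is to repeat the pilot with the driver undiluted, 10-fold diluted and 100-fold diluted, keeping everything else fixed. Dense labelling would call for an intermediate dilution, about ten separable arbors would be a go, and no Purkinje GFP even with undiluted driver would justify abandoning this pair.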